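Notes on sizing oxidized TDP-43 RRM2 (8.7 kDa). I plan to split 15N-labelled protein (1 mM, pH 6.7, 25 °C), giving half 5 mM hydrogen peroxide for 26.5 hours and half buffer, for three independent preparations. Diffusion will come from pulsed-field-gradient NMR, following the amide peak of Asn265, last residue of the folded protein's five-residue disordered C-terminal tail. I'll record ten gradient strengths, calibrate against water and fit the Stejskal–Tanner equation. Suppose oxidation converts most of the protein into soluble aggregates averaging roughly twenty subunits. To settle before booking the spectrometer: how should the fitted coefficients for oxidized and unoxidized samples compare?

If I imagine getting a wrong answer despite a good water calibration and three agreeing preparations, the likeliest culprit is which molecules supply the peak. A twenty-subunit particle is about 174 kDa, and its rigid amides would relax away during the pulse sequence. I could then fit only the surviving monomer and conclude that oxidation had changed nothing.

How likely is that for Asn265? It is the last residue of a disordered tail, so its relaxation is governed largely by fast local motion, and such termini commonly remain visible on much larger particles. Aggregation could bury the tail, but oxidation should chiefly link the cysteines within the domain, and I have no particular reason to expect a polar terminus to be immobilized in nearly every subunit. If a fifth of the protein stayed monomeric, the aggregated subunits would have to lose roughly 95% of their relative signal to bring the apparent coefficient within 10% of the control. Partial attenuation seems much more plausible.

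I also wonder about the mixture, since residual monomer and smaller oligomers will contribute to the same peak. Compact twenty-mers should diffuse at about 0.37 times the monomer rate, from the cube root of twenty, and loose ones somewhat more slowly. With a fifth remaining monomeric and aggregated subunits giving half their proportional signal, the initial decay would yield a ratio of roughly 0.6. That shrinks the difference but leaves it obvious.

I therefore expect the oxidized sample to give a clearly smaller coefficient, roughly 0.4 to 0.6 times a control value of around 1.5 × 10⁻¹⁰ m²/s. I'll book the time, choose gradients strong enough to attenuate the slow component, and compare Asn265 intensity with the core peaks to confirm that it persists as they fade. If the decay curves, I'll fit two components before estimating aggregate size.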